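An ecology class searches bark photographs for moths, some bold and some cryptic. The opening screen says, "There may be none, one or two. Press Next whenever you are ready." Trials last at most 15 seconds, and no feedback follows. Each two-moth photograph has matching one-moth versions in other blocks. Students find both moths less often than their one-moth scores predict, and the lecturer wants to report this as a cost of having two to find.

Question 1. When would instructions exaggerate such a gap?

They do so when searchers without feedback are promised a target. People persist until their first find, lifting the one-target baseline without helping on pairs.

Question 2. Does that apply to this class?

It does not. The screen allowed for no moths, and students could leave at any time.

Question 3. How should the lecturer proceed?

She should calculate the usual P(bold found alone) × P(cryptic found alone) − P(both found) for each student and report the cost as planned.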